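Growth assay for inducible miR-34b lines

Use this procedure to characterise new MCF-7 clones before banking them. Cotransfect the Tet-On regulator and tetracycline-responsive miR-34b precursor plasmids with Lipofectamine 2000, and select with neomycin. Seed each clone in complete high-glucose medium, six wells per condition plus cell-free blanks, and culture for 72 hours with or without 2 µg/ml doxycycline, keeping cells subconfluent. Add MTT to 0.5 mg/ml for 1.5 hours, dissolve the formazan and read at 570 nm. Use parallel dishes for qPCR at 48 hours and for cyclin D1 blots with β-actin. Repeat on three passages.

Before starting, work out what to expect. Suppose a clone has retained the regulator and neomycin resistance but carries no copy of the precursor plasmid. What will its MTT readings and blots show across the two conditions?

Only the treated wells receive doxycycline, which can inhibit mitochondrial translation, and MTT is a metabolic readout. Consider, therefore, whether the drug alone could make this clone look growth-inhibited.

For that to happen, it would have to reduce cell number or dye reduction per cell substantially within 72 hours. A dose of 2 µg/ml, roughly 4 µM, is at the upper end of the usual induction range. It can shift metabolism somewhat towards glycolysis, but marked growth inhibition generally takes several times more. High-glucose medium supports that shift, and much MTT reduction depends on NAD(P)H outside mitochondria. Any direct effect should therefore be a slight dip at most, too small to resemble a convincing miR-34b response.

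Doxycycline will still activate the regulator, but there is no responsive precursor for it to transcribe. Expect blank-subtracted absorbance at 570 nm to be about the same in both conditions, giving a treated-to-untreated ratio close to 1 across the three passages. Cyclin D1 bands should be similar after normalisation to β-actin, and qPCR at 48 hours should show only endogenous miR-34b, with no induction.

Such clones are a normal product of cotransfection, because surviving neomycin does not require uptake of both plasmids. Record the clone as non-inducible and do not bank it as a miR-34b line, although it can be kept as a regulator-only control.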